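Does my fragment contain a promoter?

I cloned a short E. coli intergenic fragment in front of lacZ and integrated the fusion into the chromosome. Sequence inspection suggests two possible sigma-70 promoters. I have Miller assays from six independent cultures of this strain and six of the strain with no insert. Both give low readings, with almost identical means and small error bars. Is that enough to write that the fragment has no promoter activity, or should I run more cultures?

For now, write "indistinguishable from the no-insert control; weak activity unresolved."

Your comparison assumes that inserting DNA leaves the background unchanged. An insert can reduce upstream read-through, disrupt a cryptic promoter at the junction, or alter the transcript's stability or translation. If it removes a few Miller units of background while its promoter adds a few, a working promoter will match the empty reporter exactly. More cultures would only narrow the interval around the wrong comparison.

The baseline you need is the same fragment with its promoters inactivated.

1. Locate candidate −10 elements on both strands, preferably from start sites mapped by primer extension or sequencing.
2. Disable each with one substitution, either A to T at −11 or T to A at −7. Preserve the length, junctions and regulator binding sites. Divergent promoters can share a −10 region, so one change may disable both. Other sigma factors need different mutations.
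3. If both candidates face lacZ, make each single mutant and the double. Only the double is the baseline, because silencing one promoter can relieve interference with its neighbor.
4. Assay the intact fusion, mutants and no-insert strain together, in the same host and medium.
5. Subtract the fully inactivated mean from the intact mean. For independent cultures, the standard error of this difference is √(SE_intact² + SE_inactivated²).
6. Check that a transcript of the expected size appears in vitro and disappears with the mutation, bearing in mind that very weak promoters may yield little product.

A reproducible drop on inactivation means the fragment is active, even if it never exceeds the empty reporter. Otherwise, report no activity detected from the tested elements under these conditions, since you may have missed the real promoter.

Evidence on the size and direction of these background shifts is thin. Comparing your fully inactivated fragment with the no-insert strain will show what happens in your construct.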